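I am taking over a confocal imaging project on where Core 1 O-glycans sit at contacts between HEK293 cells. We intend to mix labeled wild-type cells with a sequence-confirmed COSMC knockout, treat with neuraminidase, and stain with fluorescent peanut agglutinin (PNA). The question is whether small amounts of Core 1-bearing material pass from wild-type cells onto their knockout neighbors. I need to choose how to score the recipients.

Most people would image the knockout alone, set its glow to black, and regard the recipients as having no Core 1 of their own. I cannot justify that. HEK293 cells without COSMC still stain weakly with PNA, because the related gene COSMC2 partly fills in. Its product probably helps a little C1GALT1 fold and make Core 1. This is a property of the cells, so it applies under a microscope just as in a cytometer.

A faint rim on a recipient could therefore be homemade, while a threshold high enough to hide it could also hide the transfer I am looking for.

The most useful change is a better recipient. Disrupting COSMC2 in the existing clone removes the residual staining. I will need guides and genotyping primers specific enough to separate it from COSMC. A verified C1GALT1 knockout would also serve, since it lacks the synthase.

I will make the double knockout, image it alone to set the baseline, and score the mixed cultures with those same settings.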